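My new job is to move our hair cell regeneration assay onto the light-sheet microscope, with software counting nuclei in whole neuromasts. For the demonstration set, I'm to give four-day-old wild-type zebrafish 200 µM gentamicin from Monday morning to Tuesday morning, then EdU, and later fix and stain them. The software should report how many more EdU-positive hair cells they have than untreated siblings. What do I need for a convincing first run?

Tuesday's EdU start is what catches my eye. After 24 hours of gentamicin, I should expect that schedule to lose some or all of the labeled-cell difference I want to demonstrate, although the hair cells will regrow. Imaging whole neuromasts doesn't change which cells carry label, and I could waste days adjusting segmentation over a flat result.

Putting 500 µM EdU into Monday's gentamicin does reveal an increase. Controls get EdU alone. On Tuesday I'll wash three times, and after 48 hours in plain medium I'll fix for click detection, HCS-1 and DAPI. Extra fish fixed at washout will let the software measure regrowth from totals too.

Monday labeling hasn't been shown to be the better choice, so I'll also prepare a treated and untreated pair labeled from Tuesday to Wednesday and fixed on Friday. An excess in only one window selects that window, while an excess in both means labeling through both. No excess sends me back to killing, regrowth and detection. I'll book the microscope for both sets, at about ten larvae per group per fixation.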